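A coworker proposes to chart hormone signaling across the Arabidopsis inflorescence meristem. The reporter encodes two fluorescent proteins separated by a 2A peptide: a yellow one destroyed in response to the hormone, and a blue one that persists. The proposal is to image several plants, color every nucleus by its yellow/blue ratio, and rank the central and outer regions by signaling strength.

Map a matched nondegradable reporter before ranking any regions. One reporter of this design shows an unexplained central drop in ratio without a degron, so the proposed ranking may overrate the center.

Keep the promoter, fluorophores and linker, omit the degron, and send both proteins to the nucleus. Check expression in the plants' current generation. Image and process both lines alike, calculate nuclear ratios in one layer, center the maps, and divide each by its mean before comparing them. Verify that hormone lowers the raw ratio only in the sensor.

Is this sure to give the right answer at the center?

No. It reveals where the baseline is uneven, but the control's yellow protein differs from the sensor's fusion, so their biases may differ. That is why dividing one map by the other remains unvalidated. A FRET sensor cannot settle it alone either, because it measures hormone concentration, and degradation also depends on receptors.

Rank regions directly where the control is flat. Where it dips, require independent evidence before ranking signaling as high.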